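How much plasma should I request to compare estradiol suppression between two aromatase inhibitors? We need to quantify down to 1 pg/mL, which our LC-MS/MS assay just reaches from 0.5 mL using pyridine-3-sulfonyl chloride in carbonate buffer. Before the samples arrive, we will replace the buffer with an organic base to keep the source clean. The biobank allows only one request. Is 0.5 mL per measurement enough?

It may be, provided you use quinuclidine, which should retain the carbonate yield. The customary DMAP is fine with the aryl fluoride MPDNP-F, but with your reagent it loses over half the product. You could need two to three times the plasma, even with an isotopic standard, or find both groups below your limit.

The evidence is slim, so settle this in spiked plasma before ordering. Treat dried extracts with your reagent and quinuclidine free base in acetonitrile, enough to neutralize the HCl produced and any hydrochloride in the reagent. Starting from 60 °C and 15 minutes, optimize time and base concentration in replicates. Run equal estradiol through the carbonate procedure, desalting both sets the same way.

Divide the absolute product area with quinuclidine by that with carbonate. At constant noise, the volume needed is roughly 0.5 mL divided by that fraction. Because extra plasma can add suppression, check by post-column infusion and confirm 1 pg/mL at your chosen volume, with the base diverted to waste. Then request that volume plus a reserve for repeats.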